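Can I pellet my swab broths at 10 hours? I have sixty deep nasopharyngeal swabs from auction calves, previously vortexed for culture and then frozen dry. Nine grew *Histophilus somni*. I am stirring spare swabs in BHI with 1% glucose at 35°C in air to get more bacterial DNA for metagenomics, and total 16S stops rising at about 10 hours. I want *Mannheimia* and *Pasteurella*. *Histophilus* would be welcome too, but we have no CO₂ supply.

**Best answer:** Your 16S curve adds together every bacterium in the bottle, so it flattens when the dominant ones stop. Scarcer species can keep climbing unnoticed. Expect *M. haemolytica* to finish around 8 hours, but *P. multocida* and *H. somni* nearer 14. Pelleting at 10 could cut your *Histophilus* signal severalfold.

Keep it on your list, too. It can increase from frozen swabs in your aerated broth without added CO₂, although the reason is untested.

Put spare culture-positive and culture-negative swabs into individual 14 mL broths, stirring hard under air-permeable seals. Spin down 1 mL at 0, 8, 10, 12, 14 and 16 hours, then run each species' qPCR alongside 16S on equal amounts of DNA. Graph positives and negatives separately. Most of your calves were negative for *Histophilus*, so an overall median could fall while the positives rise.

Take the hour when all three are jointly strongest, checking that positives stand above negatives. Fourteen hours is only a thinly supported starting point, which this run will test.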